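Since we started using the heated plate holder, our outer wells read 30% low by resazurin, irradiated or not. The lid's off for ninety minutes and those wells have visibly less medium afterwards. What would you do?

I'd stop the evaporation, which concentrates the medium and stresses the outer wells most.

1. Keep the lid on and irradiate through it, measuring the transmitted power. Prewarm it to limit fogging. If it must come off, uncover only during exposure.
2. Fill the perimeter with sterile PBS, 200 µL per well in a 96-well plate, and use only the inner wells.
3. Split the run across plates so each is out for 15 to 20 minutes, with 20 mM HEPES to limit pH drift.
4. Add resazurin in equal volumes of fresh medium.

Test this on an unirradiated plate, weighing it before and after. If positional differences persist without weight loss, check well temperatures for holder hot spots. Repeat earlier experiments where treatment was confounded with position.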